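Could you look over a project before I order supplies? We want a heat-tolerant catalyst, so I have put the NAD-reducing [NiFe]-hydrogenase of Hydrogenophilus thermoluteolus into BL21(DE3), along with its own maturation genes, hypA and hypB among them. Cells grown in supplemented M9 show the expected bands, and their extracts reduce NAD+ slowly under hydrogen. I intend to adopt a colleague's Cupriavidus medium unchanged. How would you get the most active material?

Measure your strain's nickel response before adopting that medium. BL21 takes up nickel inefficiently, and recipes do not transfer reliably even between Cupriavidus necator enzymes. Its regulatory hydrogenase, induced with IPTG, may benefit from 100 µM despite having a transporter. Its soluble hydrogenase, autoinduced in M9, is satisfied by 1 µM without one, while 25–100 µM is useless or detrimental. The discrepancy is unexplained and the evidence is limited, so your enzyme needs its own check.

1. Split one starter into triplicate cultures containing 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2.
2. Record growth, then harvest and lyse them all alike.
3. Measure hydrogen-dependent NAD+ reduction at one fixed temperature, and divide by the protein in the cuvette.
4. Keep the smallest addition that gives full specific activity.

If rates stay low, vary induction and harvest time, and try the permease HoxN1. It can double or triple the activity of the soluble Cupriavidus enzyme, which extra nickel cannot do. Repeat the series afterward, because a permease can make high doses harmful.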